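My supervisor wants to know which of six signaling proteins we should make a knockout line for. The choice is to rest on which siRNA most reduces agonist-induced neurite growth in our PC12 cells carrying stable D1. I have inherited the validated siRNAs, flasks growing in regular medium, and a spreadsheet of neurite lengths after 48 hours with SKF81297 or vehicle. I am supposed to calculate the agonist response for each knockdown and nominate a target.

D1 is sitting in a cell that secretes dopamine, and nothing in this medium blocks it. Such lines sprout on their own despite selection, presumably through that dopamine. Outgrowth could have begun before the siRNAs took effect, and a real hit might lower vehicle and agonist wells together, leaving their difference misleading. I cannot choose a target from this spreadsheet alone.

For the repeat, I will keep 10 µM haloperidol on the cells during expansion, knockdown and seeding. The day after seeding, thorough washes will remove the block. I will then hold all comparison wells in 10 µM reserpine, so that dopamine is depleted while the receptor is free, and add vehicle or 10 µM SKF81297 for 48 hours.

Each siRNA gets its own subtraction of vehicle from agonist, using length per cell under reserpine. I will compare those differences with the nontargeting control. Since the recipe comes from only one line, I first need to see that reserpine quiets ours and that agonist brings the neurites back.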